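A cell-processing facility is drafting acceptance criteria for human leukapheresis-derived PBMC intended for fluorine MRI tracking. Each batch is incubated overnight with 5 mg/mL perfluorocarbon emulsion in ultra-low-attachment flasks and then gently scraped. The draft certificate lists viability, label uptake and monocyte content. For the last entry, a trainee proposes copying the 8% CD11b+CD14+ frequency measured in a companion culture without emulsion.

1. What monocyte frequency should the facility anticipate?

It should plan on 5–12% of the companion value, or about 0.4–1%. Overnight labeling can reduce the measured fraction around tenfold, even with this careful harvest.

2. Would good viability and uptake justify copying 8%?

No. Both can remain high while monocytes stay on the plastic or lose surface CD14, although neither explanation is established.

3. What belongs on the certificate?

Report the labeled batch's measured frequency and, as a separate check, its absolute monocyte yield relative to the companion. The planning range is thinly supported and cannot replace measurement.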